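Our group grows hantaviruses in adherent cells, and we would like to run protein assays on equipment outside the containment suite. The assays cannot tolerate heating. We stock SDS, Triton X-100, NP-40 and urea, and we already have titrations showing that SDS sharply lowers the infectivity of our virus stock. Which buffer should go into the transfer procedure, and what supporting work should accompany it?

Make 0.5% NP-40, applied for 30 minutes at room temperature, your first candidate. Your stock titrations describe free particles and cannot tell you what happens in cells. Infected monolayers can remain infectious in unheated 1% SDS, 8 M urea or 1% Triton X-100, so neither harshness nor resemblance to NP-40 is a guide.

1. Treat replicate infected monolayers with the complete buffer, using the most cells and least liquid your procedure will allow.
2. Dilute and concentrate each lysate twice through a 100-kDa ultrafilter.
3. Process saline-treated infected cells identically. Also add a little virus to processed uninfected lysate, because retained detergent could suppress survivors. Both controls must grow.
4. Culture the retained material on fresh cells for at least 7–9 days, ideally with further passages.
5. Examine the supernatants by immunostained plaque assay, since infected cultures can look healthy. One positive treated replicate disqualifies the buffer.

Support for NP-40 is narrow and depends on assay sensitivity. Transfers should begin only once each of your viruses has passed and you have biosafety approval.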